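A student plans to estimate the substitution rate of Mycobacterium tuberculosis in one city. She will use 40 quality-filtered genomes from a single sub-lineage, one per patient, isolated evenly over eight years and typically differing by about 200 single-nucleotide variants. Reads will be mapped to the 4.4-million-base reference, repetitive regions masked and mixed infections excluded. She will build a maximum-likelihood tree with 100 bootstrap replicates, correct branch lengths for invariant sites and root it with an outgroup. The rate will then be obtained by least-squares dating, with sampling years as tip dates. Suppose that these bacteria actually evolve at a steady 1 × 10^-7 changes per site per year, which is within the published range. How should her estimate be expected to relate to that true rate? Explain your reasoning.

Tip dating grew up around fast-evolving viruses, in which the changes gained during sampling form an appreciable share of the tree's depth. Here, the true rate gives about 0.44 substitutions per genome per year, slightly fewer after masking, or only 3.5 across eight years. Isolates differing by 200 variants have each accumulated roughly 100 since their common ancestor, over more than two centuries.

The question is whether those few extra changes can be seen above chance variation. Even under a perfectly steady clock, a count of 100 has a Poisson standard deviation of about 10. With 40 tips and sampling dates having a standard deviation of about 2.3 years, a rough standard error for the slope is 10/(2.3 × √40), or 0.7 substitutions per year. That exceeds the rate itself. Least-squares dating uses the tree more efficiently than simple regression, and closely related isolates would help, but this sample offers no assurance of many such pairs. Masking, outgroup rooting and high bootstrap support cannot supply the missing temporal information.

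Her estimate should therefore be dominated by noise. It could be several times too high, or collapse towards zero or the program's lower bound, and agreement with 1 × 10^-7 would be largely luck. She should repeat the dating with shuffled years, expecting the real estimate to fall among the shuffled ones. If it does, she should report that the rate cannot be estimated, and either add many more isolates spanning decades or date the tree using an external rate with its uncertainty.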